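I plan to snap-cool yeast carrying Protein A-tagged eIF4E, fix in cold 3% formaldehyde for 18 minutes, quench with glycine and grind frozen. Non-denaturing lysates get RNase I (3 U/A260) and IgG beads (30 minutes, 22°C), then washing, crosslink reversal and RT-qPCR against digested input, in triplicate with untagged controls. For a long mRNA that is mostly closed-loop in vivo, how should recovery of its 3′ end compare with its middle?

Formaldehyde links protein to protein and protein to RNA, and RNase I then cuts the exposed message, so the beads keep whichever fragments remain attached to eIF4E. In a closed loop, that includes the 3′ end, through eIF4G and Pab1. RNA does help stabilise those contacts, so could digestion release the bridge? In an unfixed lysate it might, but you crosslink before lysis, and very few of those links will reverse in 30 minutes at 22°C. Incompletely fixed bridges will just cost some yield.

I'd therefore expect the 3′ end to be recovered clearly better than the middle, though less well than the 5′ end, with the middle close to untagged background.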